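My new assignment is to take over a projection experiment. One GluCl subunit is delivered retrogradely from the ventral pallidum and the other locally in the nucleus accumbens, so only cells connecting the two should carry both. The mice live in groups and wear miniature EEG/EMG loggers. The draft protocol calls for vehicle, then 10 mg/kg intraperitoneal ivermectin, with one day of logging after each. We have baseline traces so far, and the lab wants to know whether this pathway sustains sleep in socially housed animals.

What would I see if this pathway had nothing to do with sleep? I could still get more waking and less NREM and REM, because ivermectin at 10 mg/kg can cause all three unaided. That is the very result we are hoping for. Restricting the channel to one projection does nothing to restrict where the drug goes, and a vehicle session cannot reveal the problem.

So the dose has to be settled first. My best opening guess is 5 mg/kg in propylene glycol, which may silence cells without noticeably disturbing ordinary sleep. I cannot simply go very low, because at 2.5 mg/kg even mice with complete channels may show no change. Little evidence stands behind those numbers, and my cells and strain could differ.

First, I need animals with the same two-site surgery but only the β subunit, housed and fitted with loggers like the rest.

Second, I will log those controls for 24 hours untreated and for at least 48 hours after each trial dose. Any shift in wake, NREM or REM disqualifies the dose. A nonsignificant result will not satisfy me unless its confidence interval excludes an effect as big as the one we are after.

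Third, I will check on day two that the dose suppresses activity in two-subunit mice, using c-Fos together with a marker for the projection cells.

Fourth, both groups will get vehicle and later ivermectin at the same circadian hour. One day of logging could miss a slow effect, so I need batteries for four, and I will split each day into light and dark phases.

Fifth, I will calculate (ivermectin − vehicle) for two-subunit mice minus (ivermectin − vehicle) for controls and test the group × treatment interaction, accounting for shared cages.

Finally, if we add sleep deprivation or a social challenge, the drug-treated controls must go through it too. Normal sleep in a quiet cage would not guarantee a normal response there.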